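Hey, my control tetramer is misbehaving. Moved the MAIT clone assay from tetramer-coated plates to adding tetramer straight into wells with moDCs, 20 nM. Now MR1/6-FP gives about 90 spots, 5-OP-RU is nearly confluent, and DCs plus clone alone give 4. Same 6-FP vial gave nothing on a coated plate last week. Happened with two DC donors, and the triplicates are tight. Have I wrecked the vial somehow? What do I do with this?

I doubt you've wrecked it. Most likely the dose is too high. MR1/6-FP that is silent on a coated plate can stimulate at high concentrations with moDCs, and 20 nM is thousands of times what they need for 5-OP-RU tetramer. A coated plate mainly tests direct recognition, and unbound material gets washed away. Now everything in the vial stays with DCs that can take it up, respond to it and present ligand on their own MR1.

Why the control rises is unknown. One possibility is endotoxin or other bacterial material, assuming the MR1 was made in E. coli. Activated DCs release cytokines such as IL-12 and IL-18, which can drive MAIT cell IFN-γ without TCR recognition. Others are increased surface MR1 or a trace of agonist, perhaps carryover from the 5-OP-RU tetramer, which DCs would present very efficiently. Weak recognition of MR1/6-FP itself is less likely given the clean coated plate.

I'd titrate both tetramers with DCs in tenfold steps from 20 nM down to 0.02 pM. Plot 6-FP as its own curve, using DCs plus clone as background. Choose a dose with clear, unsaturated 5-OP-RU spots and 6-FP at baseline, probably around 1 pM or below. Spin the stocks cold at top microfuge speed for ten minutes to remove aggregates, and pipette the 6-FP first with filter tips.

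To look for the cause, test 20 nM 6-FP with anti-MR1 (26.5, 10 to 20 µg/ml, added to the DCs an hour ahead) or isotype, using a nonsaturating 5-OP-RU dose to confirm the block works. Include a different 6-FP lot, clone plus tetramer without DCs, DCs plus tetramer without clone, and DCs plus clone with about 10 ng/ml LPS.

If the spots survive MR1 blockade and LPS mimics them, innate activation is likely, so measure endotoxin and clean up or replace the preparation. If blockade removes them and the other lot is silent, suspect agonist contamination. If both lots give blockable spots, the response depends on MR1 but doesn't prove 6-FP is an agonist, and a lower dose is the practical fix.

Should background persist, report it alongside the 5-OP-RU response at matched, nonsaturating doses, or return to coated plates if you only need direct recognition. Keep the vial, as it's probably still fine for that and for staining.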